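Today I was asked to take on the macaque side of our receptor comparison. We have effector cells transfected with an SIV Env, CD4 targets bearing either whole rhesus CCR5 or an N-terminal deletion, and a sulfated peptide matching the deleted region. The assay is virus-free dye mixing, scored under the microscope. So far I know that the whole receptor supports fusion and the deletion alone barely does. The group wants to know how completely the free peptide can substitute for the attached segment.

My instinct is to mix everything at 37°C, but a weak signal would be hard to interpret. With human CCR5, the deleted receptor appears to need hours to engage, and Env probably decays before that finishes. Rescue can look several times smaller than it could be. Cooling buys time only if peptide is there, because that slow engagement seems to depend on bound peptide. A cool incubation with peptide added near the end would waste the wait.

This picture comes from very few Envs, so I must check it for our macaque proteins. Here is my plan.

1. I'll determine the highest temperature at which each receptor gives no fusion, testing the deletion with peptide. My starting guesses are 27°C for the deletion and 18°C for whole CCR5. Putting both at 18°C would probably stall the engagement I want.
2. I'll add 200 μM peptide at the moment effectors meet targets, leaving some deletion wells without it for background.
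3. I'll keep each plate at its own arrest temperature for two hours.
4. Without washing, I'll move the plates to 37°C for two hours and then image them.
5. I'll score F = fused cells / (fused cells + unfused targets touching an effector). Rescue, in percent, is 100 × [F(deletion with peptide) − F(deletion alone)] / F(whole).

To confirm the arrest, I need wells given a saturating dose of a gp41 inhibitor active against this Env just before warming. Their dyes should stay separate. Wells mixed directly at 37°C, and wells given peptide for just the final half hour of the hold, will tell me whether the schedule helps. If this Env already uses peptide efficiently, the gain may be modest.

Before writing "maximal", I'll try longer holds and look for a plateau. I'll also match surface receptor levels or report the difference. Even then, I'll have measured what the peptide can do under favorable conditions, and I shouldn't present it as efficiency at a macaque's body temperature.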